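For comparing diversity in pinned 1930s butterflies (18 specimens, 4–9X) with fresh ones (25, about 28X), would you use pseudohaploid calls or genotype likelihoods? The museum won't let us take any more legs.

I'd use genotype likelihoods. At 4–9X you have real information about heterozygotes, which pseudohaploid calling throws away. Neither method removes DNA damage, though, and that can inflate historical diversity enough to mimic a decline.

Start by merging overlapping reads, removing duplicates and running mapDamage. Pinned insects often have very short fragments with fairly modest deamination, so let the plots decide how much to trim, typically 2–5 bases from each end. Then make the fresh data comparable by shortening reads to similar lengths, mapping both groups identically and downsampling to the museum depths. Shortening matters because short reads carrying alternate alleles map less readily, which lowers apparent diversity.

In ANGSD, start with -GL 1 -doSaf 1 -minMapQ 30 -minQ 20 -noTrans 1 for both groups. Use one shared list of nonrepetitive autosomal sites covered in about 80% of each, leaving out the Z because females have only one. Keep invariant sites and apply no SNP or frequency cutoff. Folded spectra from realSFS will give you nucleotide diversity and individual heterozygosity, which tolerate errors better than Watterson's theta or Tajima's D. Dropping transitions lowers the absolute values, so report the ratio between periods, with a block bootstrap interval.

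Two checks will tell you whether to trust it. Fresh specimens should give similar heterozygosity before and after you degrade their data, and museum heterozygosity shouldn't track depth, fragment length or damage. If a depth trend persists, fall back on sampling one read per site in both groups and comparing pairwise differences between individuals. Those pseudohaploid calls also suit PCA.

You may not need more legs to get more data, either. If libraries or extracts survive, preseq on the existing alignments, before duplicate removal, will show whether further sequencing is worthwhile.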